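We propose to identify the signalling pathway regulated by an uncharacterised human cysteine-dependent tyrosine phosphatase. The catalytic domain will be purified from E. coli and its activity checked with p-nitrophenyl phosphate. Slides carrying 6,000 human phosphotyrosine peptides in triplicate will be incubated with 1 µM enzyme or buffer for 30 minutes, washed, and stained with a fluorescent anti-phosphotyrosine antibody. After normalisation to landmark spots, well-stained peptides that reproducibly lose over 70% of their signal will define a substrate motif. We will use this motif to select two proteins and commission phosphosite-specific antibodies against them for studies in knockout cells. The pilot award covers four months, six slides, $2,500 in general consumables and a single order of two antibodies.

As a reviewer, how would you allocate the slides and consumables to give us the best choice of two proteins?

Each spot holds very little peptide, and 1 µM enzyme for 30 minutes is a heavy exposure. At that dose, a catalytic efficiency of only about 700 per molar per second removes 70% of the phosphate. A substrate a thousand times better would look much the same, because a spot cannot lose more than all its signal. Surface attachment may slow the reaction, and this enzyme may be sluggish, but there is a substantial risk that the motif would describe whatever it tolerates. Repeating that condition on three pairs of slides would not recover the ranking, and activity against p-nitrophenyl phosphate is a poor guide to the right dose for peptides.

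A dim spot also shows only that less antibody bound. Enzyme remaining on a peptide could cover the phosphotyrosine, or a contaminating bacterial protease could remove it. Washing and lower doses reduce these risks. They do not exclude them, though, so what would show that the losses require catalysis? Tight binding could dim a spot even at a low dose, and would recur in every replicate. Since the budget covers only a handful of soluble peptides, an uncontrolled array risks filling the whole shortlist with false hits.

I would therefore give one slide to an identically purified cysteine-to-serine mutant at 1 µM. Three more should receive active enzyme at 1, 30 and 1,000 nM to recover the ranking, and two should receive buffer. Favour peptides that fade with little active enzyme and stay bright with the mutant. Shared hits should remain undecided, because the mutant may cling to true substrates.

About $900 should cover mutagenesis, purification and staining. Spend the other $1,600 on six to eight soluble candidate phosphopeptides and a malachite green assay, which measures phosphate release independently of the antibody. Hold the antibody order until those rates are in, then choose the two proteins whose sites are turned over most efficiently.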